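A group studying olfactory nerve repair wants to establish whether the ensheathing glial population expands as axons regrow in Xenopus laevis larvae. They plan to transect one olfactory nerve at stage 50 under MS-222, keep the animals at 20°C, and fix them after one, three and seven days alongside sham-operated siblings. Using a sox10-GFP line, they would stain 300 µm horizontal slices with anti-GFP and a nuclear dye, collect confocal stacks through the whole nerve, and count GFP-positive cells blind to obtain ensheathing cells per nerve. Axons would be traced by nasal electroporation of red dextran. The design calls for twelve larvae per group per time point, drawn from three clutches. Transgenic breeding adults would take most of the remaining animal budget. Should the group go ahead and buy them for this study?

Much of the design holds up. Sham siblings at each time point account for normal growth, three clutches guard against a family effect, and blind counts of nuclei through the whole nerve avoid confusing swelling with added cells. Antibody penetration in 300 µm slices and incomplete dextran labeling could need adjustment, but both can be fixed after a purchase and neither argues against it.

What cannot be fixed afterward is a line that does not mark the cells. The plan equates GFP-positive cells with ensheathing glia, and nothing stated shows that this holds in the larval olfactory nerve. Sox10 is a reasonable candidate, since it marks ensheathing cells in birds and mammals. However, a transgene can label early neural crest brightly without remaining active in every derivative at stage 50, and larval frog ensheathing cells need not share the mammalian marker profile. Anti-GFP staining can amplify weak expression but cannot recover cells that make none.

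A blank nerve would at least be an obvious failure. Partial labeling would be more dangerous, because if injury switched the reporter on in previously negative glia, the counts would rise convincingly across all three clutches without a single cell being added. Neither shams nor blinding would reveal that. These are risks, not established faults of the line, but the budget leaves little room to recover from them.

The anatomy offers a cheap test. Olfactory neuron cell bodies lie in the epithelium, so the elongated nuclei along and among the axon bundles of an intact nerve should largely belong to ensheathing cells. Comparing GFP with those nuclei shows how much of the population the reporter captures. If nearly all are already labeled before injury, there is little room for reporter activation to mimic expansion.

The group should not buy the adults yet, a recommendation that can be made with high confidence even though the line may prove suitable. They should first obtain a few stage 50 larvae from the supplier or a laboratory holding the line, and stain intact and transected nerves by the planned method. The purchase should follow only if GFP marks most of the ensheathing nuclei in intact nerves and remains detectable after the cut.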